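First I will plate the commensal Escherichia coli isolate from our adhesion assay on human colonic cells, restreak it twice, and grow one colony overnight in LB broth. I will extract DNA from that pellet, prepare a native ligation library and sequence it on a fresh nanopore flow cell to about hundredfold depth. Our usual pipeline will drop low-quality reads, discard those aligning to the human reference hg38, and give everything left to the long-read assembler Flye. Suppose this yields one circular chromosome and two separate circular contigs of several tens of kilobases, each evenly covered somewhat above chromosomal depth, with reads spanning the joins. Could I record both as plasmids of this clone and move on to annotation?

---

A circular contig with reads across its join shows that the sequence continues from its end into its beginning. Plasmids do that, but so do collapsed tandem repeats. Could these be human satellite arrays that slipped through because hg38 represents them incompletely? That would require human DNA in the pellet. Two restreaks and growth from one colony dilute any carryover enormously while the bacteria multiply, so it could hardly supply even coverage above a hundredfold. A fresh flow cell also excludes leftovers from an earlier run, and a native library avoids amplification artefacts.

Could the human filter have damaged the assembly by removing bacterial reads? Losses at particular sequences would leave coverage dips or breaks. A closed chromosome and two evenly covered circles give me no sign of that.

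What about a repeated stretch of the bacterial chromosome being assembled separately? A collapsed tandem duplication would have reads linking it to its chromosomal flanks at roughly full depth, and Flye uses those links to place it. With long reads at this coverage, two cleanly detached circles are an unlikely outcome.

Then could they be excised prophages? The size fits, so I need to consider the numbers. A prophage integrated in most cells would normally assemble within the chromosome. Spontaneous induction usually involves a small minority, and nothing in this overnight culture is intended to provoke more. Two independent circles, each sitting just above chromosomal depth, are more simply explained by maintenance at one or a few copies per chromosome, which is just how plasmids of this size behave. Some plasmids are also phages, but describing that gene content belongs to the annotation already planned. Because the culture came from a purified colony, their abundance also points to residents of this clone.

Yes, on that result I would record both as plasmids of the clone, with good confidence, and move on to annotation.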